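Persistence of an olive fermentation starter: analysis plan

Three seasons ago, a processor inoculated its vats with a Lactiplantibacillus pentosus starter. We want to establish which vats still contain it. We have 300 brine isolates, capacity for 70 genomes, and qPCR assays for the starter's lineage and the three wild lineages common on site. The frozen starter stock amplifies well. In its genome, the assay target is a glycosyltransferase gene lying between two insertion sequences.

The insertion sequences on either side of the target matter, because such elements can delete the DNA between them. Some descendants may therefore test negative while remaining almost identical to the frozen stock. Discarding negatives could make the starter seem to have vanished from a vat. We have no loss rate for this gene and will check it in the sequence reads.

1. Run known members and nonmembers of each lineage at the samples' DNA concentration. Fix each cycle threshold cutoff just above the early group of true positives, leaving intermediate signals unassigned.

2. Retain all isolates positive for the starter marker.

3. Test the rest for wild lineages, beginning with the most abundant. Only an unambiguous wild assignment justifies exclusion.

4. Verify the species of unassigned isolates and book their sequencing first. Add marker positives from different vats and a few excluded isolates for verification. If places run short, sample both candidate groups and label the remainder unresolved.

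5. Declare persistence wherever an isolate closely matches the stock across the genome, with or without the glycosyltransferase gene.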